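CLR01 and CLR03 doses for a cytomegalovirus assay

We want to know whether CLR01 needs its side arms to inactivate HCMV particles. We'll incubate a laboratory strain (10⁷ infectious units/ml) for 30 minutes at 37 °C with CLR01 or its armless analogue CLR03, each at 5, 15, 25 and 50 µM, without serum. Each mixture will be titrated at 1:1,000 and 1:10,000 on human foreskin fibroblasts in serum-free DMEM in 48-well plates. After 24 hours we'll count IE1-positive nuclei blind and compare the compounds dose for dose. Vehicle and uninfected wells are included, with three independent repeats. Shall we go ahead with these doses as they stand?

The first thing I'd consider is what reaches the fibroblasts along with the virus. CLR01 binds exposed lysine and arginine residues and interacts with membrane lipids, so it could affect cells or entry as well as the particles. Your highest dose, though, falls to 50 nM at 1:1,000 and 5 nM at 1:10,000. That is far below the micromolar range where those interactions matter, so lost infectivity can reasonably be assigned to the preincubation.

Next is whether equal molarity makes a fair comparison. The phosphate groups that keep CLR01 soluble also add charge and counterions, but CLR03 retains the same phosphorylated core, so matching doses matches those contributions. At 50 µM neither should noticeably shift the pH or ionic strength of buffered medium. Losing the arms removes both the binding cavity and hydrophobic surface, and you won't distinguish those two roles, but you don't need to in order to ask whether the arms are required.

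The virus stock also contributes protein and membrane debris that could soak up CLR01. Leaving out serum removes the largest avoidable sink, and a tenfold range reaching 50 µM allows reasonable room for some loss of potency. Half an hour at 37 °C without protective serum may itself cost some infectivity, but the vehicle mixture undergoes the same loss.

Lastly, the dilution that removes compound also removes countable virus. Assuming 100 µl per well, your controls receive about 1,000 and 100 infectious units on a few tens of thousands of cells. That keeps multiple infections of one cell uncommon, and a hundredfold reduction would still leave around ten positive nuclei at the lower dilution. At 24 hours IE1 is readily visible and progeny virus hasn't spread, so counts should track the surviving inoculum.

Yes, run 5, 15, 25 and 50 µM for both compounds as planned. I think it very likely that you'll get an interpretable comparison, with falling counts for CLR01 and flat counts for CLR03 if the arms are needed over this range.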